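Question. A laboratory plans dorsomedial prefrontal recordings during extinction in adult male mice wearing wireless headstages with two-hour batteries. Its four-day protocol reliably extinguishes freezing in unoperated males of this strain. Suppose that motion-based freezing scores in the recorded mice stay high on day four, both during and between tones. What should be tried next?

Model answer. Too little extinction training is the obvious thought, but this schedule normally suffices.

Surgery and electrodes could affect extinction itself, but these subjects also carry a load while their stillness is measured. A burden can promote rest, and where rest looks like the response, no viewer can reliably divide the two.

Even adult males may prop a headstage on the floor or wall, nose down or head tilted, probably from its weight. Successful extinction could then be reported as lasting fear.

Rescoring by hand would inherit the ambiguity, so test whether freezing can be scored, ideally before committing the cohort. Take side-view video of habituated, unconditioned mice for a full session, with and without the device. If it causes propping or unusual immobility, try a smaller battery or counterbalanced tether and repeat. If ambiguity stays common, withhold these freezing scores, run a separate unequipped cohort through the same protocol, and compare prefrontal activity during tones with baseline.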